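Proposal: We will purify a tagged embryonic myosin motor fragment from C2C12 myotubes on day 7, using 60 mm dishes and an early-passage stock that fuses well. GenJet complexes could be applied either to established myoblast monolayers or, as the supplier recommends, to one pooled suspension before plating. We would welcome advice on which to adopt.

Review: Loss of fusion with passage is the familiar concern, and your stock answers it.

The options differ in whether cells lose their footing just before they are put to work. The treatment that lifts them can itself change their state. For instance, trypsinizing cells drops a sensor for the signalling protein TC10 from nearly full activity to baseline, although the exact trigger is unknown. Here it is fusion and expression that collapse, probably under the combined stress of detachment and polymer. You could wrongly write off the fragment as hard to express.

Adopt the monolayers, despite the supplier's advice. Seed 600,000 cells per dish and grow to about 95% confluence. Incubate 5 µg plasmid with 20 µL GenJet in 500 µL serum-free DMEM for 15 minutes, then add this to cells just covered by a separate 500 µL. After 20 minutes at 37°C, add 5 mL growth medium, and change to differentiation medium 3.5 hours later.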